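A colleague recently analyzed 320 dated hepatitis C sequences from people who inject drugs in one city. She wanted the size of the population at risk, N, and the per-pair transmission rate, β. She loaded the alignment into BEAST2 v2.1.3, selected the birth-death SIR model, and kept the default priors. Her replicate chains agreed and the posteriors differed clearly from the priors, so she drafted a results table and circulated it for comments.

The removal and sampling rates can stay, but N and β need a second estimate. This configuration tends to overstate N about fivefold and understate β about tenfold, even with diagnostics as reassuring as hers. Early growth constrains βN, so opposing errors partly cancel. Why they run in this direction is unknown.

Approximate Bayesian computation with a tree-shape kernel generally gets much closer on these two parameters, despite doing worse on removal and sampling. She should add it as follows.

1. Infer a bifurcating maximum-likelihood tree, and use the tip dates to root and time-scale it.
2. For each parameter proposal, simulate about ten SIR trees and randomly prune each to 320 tips.
3. Ladderize all trees and divide each tree's branch lengths by their mean.
4. Compute K by adding Δ = λ·exp(−d²/σ)(1 + Δleft)(1 + Δright) over all pairs of internal nodes, one per tree. Begin with λ = 0.35 and σ = 2. Here d² is the summed squared difference in corresponding child branch lengths, and Δ is zero for tips or unlike child configurations.
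5. Average K(A,B)/√[K(A,A)K(B,B)] across the simulations to get k, which keeps one lucky tree from stalling the chain.
6. Accept with probability min(1, exp[2(k_new − k_old)/τ]), including prior and proposal ratios unless priors are uniform and proposals symmetric.
7. Continue for about 10,000 steps, setting τ = 0.01 + 0.01·exp(−0.0025t) at step t. Reduce τ if scores barely vary.

She should then plot N against β for both methods. Similar products, with BEAST2 higher on N and lower on β, would fit the bias.

The evidence is mostly idealized and results elsewhere are mixed, so she should measure both pipelines' errors on comparable simulated alignments instead of dividing N by five. Both assume even mixing, steady sampling, no transmission after sampling, and branching at transmission.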